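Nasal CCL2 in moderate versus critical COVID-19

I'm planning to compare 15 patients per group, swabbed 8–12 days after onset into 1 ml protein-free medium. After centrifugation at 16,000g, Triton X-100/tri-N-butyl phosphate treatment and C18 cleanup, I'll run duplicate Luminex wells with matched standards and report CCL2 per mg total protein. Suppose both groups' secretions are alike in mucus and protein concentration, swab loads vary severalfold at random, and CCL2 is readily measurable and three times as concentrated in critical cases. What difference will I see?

Let's write down what ends up in the tube. CCL2 is its concentration in the secretion times the amount collected, and total protein scales with that same amount. Because the medium adds no protein, dividing one by the other cancels the severalfold variation in swab load.

Could the denominator mislead us? If critical illness caused more plasma leakage or mucus production, it could, and tripled protein would erase a threefold CCL2 difference. But we have stipulated that the groups are alike in both, so this doesn't apply. For the same reason, any CCL2 that pellets with mucus should be a similar fraction in each group.

Next we consider the cleanup, since C18 can retain proteins along with the detergent and solvent. A constant fractional loss changes our absolute values but leaves the ratio intact. To distort it, recovery would have to depend strongly on concentration or differ between groups. With similar secretions, random loads, matched standards and readily measurable CCL2, we have little reason to expect more than some added scatter.

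We should therefore see roughly three times as much CCL2 per mg total protein in the critical group as in the moderate group.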